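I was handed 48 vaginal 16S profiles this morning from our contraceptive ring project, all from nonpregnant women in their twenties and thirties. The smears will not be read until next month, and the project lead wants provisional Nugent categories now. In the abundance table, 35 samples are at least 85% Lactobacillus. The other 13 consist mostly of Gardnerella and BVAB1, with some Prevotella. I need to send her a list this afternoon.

The natural first move is to translate taxa into morphotypes and total the points. Is there any reason not to? That misleads when Lactobacillus, Gardnerella and BVAB1 are all scarce. In particular, Enterococcus- or Staphylococcus-dominated samples add up to intermediate but most often read 0–3, so they need predictions from paired smears. Every profile here is dominated by organisms the score handles well, so I will use the ordinary translation. I am listing the 35 as probably 0–3 and the 13 as probably 7–10, pending the slides.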